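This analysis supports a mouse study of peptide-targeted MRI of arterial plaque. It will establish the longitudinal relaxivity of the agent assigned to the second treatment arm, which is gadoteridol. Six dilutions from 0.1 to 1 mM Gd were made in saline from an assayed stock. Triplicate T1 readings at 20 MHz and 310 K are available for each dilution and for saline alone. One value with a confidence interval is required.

The usual first choice is to regress 1/T1 on concentration, and that is appropriate here. A single slope can mislead when a chelate carries a peptide that self-associates, slowing its tumbling as concentration rises. Gadoteridol is a small, hydrophilic chelate with no peptide attached, and it does not appreciably associate at these levels. We will therefore fit 1/T1 = intercept + r1 × c to the existing data, including saline, with T1 in seconds and c in mM. After routine inspection of residuals, we will report the slope, its 95% confidence interval, the medium, field and temperature.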